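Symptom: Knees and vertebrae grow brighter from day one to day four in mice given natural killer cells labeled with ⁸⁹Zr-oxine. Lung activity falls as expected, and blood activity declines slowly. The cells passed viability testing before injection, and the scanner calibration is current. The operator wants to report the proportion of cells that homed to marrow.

Likely cause: Dying cells release zirconium, which inflates blood counts and accumulates in bone. Free-isotope controls can reveal this but cannot remove it.

Remedy: Repeat with deferoxamine, 50 mg/kg intramuscularly, beginning 30 minutes before the cells and continuing three times daily until imaging ends. Late treatment recovers little from bone. Most false signal should disappear, while true homing should remain. Include an unchelated group, and count marrow separately from bone. Live cells do not appear to be stripped, but evidence is limited, so verify retention with yours. With ⁶⁸Ga, substitute deferiprone, 26 mg/kg by gavage.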